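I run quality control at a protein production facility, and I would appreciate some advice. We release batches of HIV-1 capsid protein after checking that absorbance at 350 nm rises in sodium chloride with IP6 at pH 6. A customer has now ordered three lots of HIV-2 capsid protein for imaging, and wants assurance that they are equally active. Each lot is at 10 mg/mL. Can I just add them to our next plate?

Give them their own buffer, or you may reject good material. Unlike HIV-1 protein, HIV-2 protein can give a flat trace at any NaCl concentration up to 3 M, despite IP6. With 1 M glutamate, expect a rise in seconds to minutes.

Adjust your stocks to pH 7.0. Per well, dispense 80 µL of 2.5 M potassium glutamate, 10 µL of 1 M HEPES, 4 µL of 50 mM IP6 and 2 µL of water. Start the reaction with 104 µL of protein and read immediately, continuing for an hour at 37 °C beside a blank. If the curves rise too quickly to distinguish lots, repeat them all at about 0.7 M glutamate.

Resist returning to pH 6. Although it gives HIV-1 cones, you would be certifying mostly spheres here, whereas neutrality gives cones and tubes. Have each lot examined by negative staining too, because precipitate also raises absorbance.

This salt preference has not held in every laboratory, so run one lot in both chloride and glutamate before writing it into your specification.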